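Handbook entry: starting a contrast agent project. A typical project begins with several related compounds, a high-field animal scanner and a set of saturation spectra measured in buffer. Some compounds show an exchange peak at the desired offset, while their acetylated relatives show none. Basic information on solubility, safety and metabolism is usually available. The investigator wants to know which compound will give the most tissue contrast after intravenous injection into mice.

1. Look up what each silent compound becomes in the body. Keep any that yield the detectable molecule within minutes, because buffer spectra reveal neither metabolism nor distribution.

2. Treat the detectable molecule as a comparator that can be beaten. Rapid activation lets delivery decide the outcome. Aspirin DL-lysine, for instance, can produce around triple the mouse kidney contrast of sodium salicylate, with a quicker onset.

3. Inject fresh solutions at equal, tolerated molar doses. Matching by mass would supply different numbers of molecules.

4. Saturate at the product's offset, since the product generates the signal. For salicylate, use 9.6 ppm.

5. Image from before injection until past the peak, because an early snapshot can make unequal agents look alike. Allow 60–70 minutes for the salicylate pair, whose renal maxima fall at 30–40 minutes.

6. Rank candidates by the increase in 1 − (saturated signal/unsaturated signal) over baseline. Subtraction removes the tissue's own contribution.

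7. Verify the ranking in your target organ. Aspirin's advantage has only preliminary support, and other precursors may not share it.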